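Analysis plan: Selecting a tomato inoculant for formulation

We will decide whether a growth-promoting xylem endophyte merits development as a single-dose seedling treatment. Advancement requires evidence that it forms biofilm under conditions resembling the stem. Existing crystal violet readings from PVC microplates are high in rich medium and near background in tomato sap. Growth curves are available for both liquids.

These readings will not justify rejection, since plastic lacking a cellulose-like surface can conceal biofilm capacity in sap. We will first expose glass overnight at 37°C to 20 mg/mL carboxymethyl cellulose–dopamine containing 20 µL of 1 M NaOH per mL, followed by three rinses. Glass is specified because coated PVC is unvalidated. Advancement will depend on stained area fraction in sap consistently exceeding coated, cell-free blanks across independent cultures, with ten fields each. Bare glass will run alongside, as the coating is unproven for this strain.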